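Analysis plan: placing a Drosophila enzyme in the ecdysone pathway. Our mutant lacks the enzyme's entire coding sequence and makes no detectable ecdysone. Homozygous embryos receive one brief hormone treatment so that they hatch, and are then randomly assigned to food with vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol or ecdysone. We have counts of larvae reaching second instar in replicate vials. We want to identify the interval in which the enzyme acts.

We will compare each compound with vehicle at second instar and read rescue as bypass of the missing reaction.

That reading can mislead when a pathway is merely weakened, as with RNAi, because surplus precursor passes through the remaining enzyme and can support a molt without bypassing anything. Here the coding sequence is gone and hormone is undetectable. Extra substrate has no residual enzyme to drive, so the ordinary endpoint is appropriate.

1. We will calculate the proportion molting in each vial, treating the vial as the replicate.
2. We will confirm that ecdysone supports molting, which shows that the animals feed and respond. The vehicle group accounts for any carryover from the embryonic treatment.
3. We will estimate each precursor's difference from vehicle, with confidence intervals adjusted for multiple comparisons.
4. We will place the enzyme after the last ineffective compound and before the first effective one, provided later compounds also work.

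The conclusion will name an interval, which may contain several reactions. If an ineffective compound follows an effective one, we will check its dose and stability before assigning a position.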